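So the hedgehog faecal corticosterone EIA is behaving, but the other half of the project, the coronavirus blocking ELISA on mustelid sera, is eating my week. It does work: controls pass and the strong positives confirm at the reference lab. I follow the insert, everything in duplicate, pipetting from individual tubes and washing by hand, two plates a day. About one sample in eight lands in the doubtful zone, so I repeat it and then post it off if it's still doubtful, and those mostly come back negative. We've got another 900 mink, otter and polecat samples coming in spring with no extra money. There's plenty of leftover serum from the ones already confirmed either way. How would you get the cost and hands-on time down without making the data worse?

I'd go to single wells and use your confirmed sera to cut down the doubtfuls. First, reanalyse your existing plates using only the first well of each pair. If calls rarely change except near the cut-off, singles are safe, taking you from roughly 21 plates to 11.

Before spring, run about 30 confirmed positives and 60 to 100 negatives, covering all three species and including weak positives and former doubtfuls. Concentrated serum can block nonspecifically, so the insert's dilution may not suit mustelids. To check, also run a subset two and four times more dilute. If either clears the doubtful negatives without losing weak positives, use it for the whole panel. Plot inhibition by species and, if doubtfuls remain, raise the negative boundary as far as you can without losing weak positives. Check any new dilution or boundary on sera you held back. If the groups still overlap, keep the zone and see whether haemolysis or one species explains it.

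Drop the routine repeat if your records show it seldom changes the outcome. Otherwise, collect repeats onto one plate. Ship in batches, including a few samples just under the boundary to check that you aren't missing positives. I wouldn't pool, as that loses weak ones.

For hands-on time, aliquot sera into 96-position racks as they arrive and load with a multichannel. Borrow a plate washer or use an eight-channel manifold, and four plates a day, staggered by 15 to 20 minutes, should be comfortable.

Finally, make single-use aliquots of a weak positive pool and run it in duplicate on every plate, because it will reveal drift that the kit controls miss.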